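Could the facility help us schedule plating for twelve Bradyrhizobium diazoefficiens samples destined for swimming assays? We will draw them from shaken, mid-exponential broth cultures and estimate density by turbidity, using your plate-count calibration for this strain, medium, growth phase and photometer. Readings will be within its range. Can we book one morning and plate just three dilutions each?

You are predicting counts from cloudiness, and any such conversion misleads if the new samples differ from those behind it. Moisture percentages that suit earthworms in artificial soil, for example, can leave natural soil too dry because finer pores hold water more tightly. With your organism, extrapolating from a broth threshold into soft agar can miss 100-fold, since clear agar 4 mm outside a colony holds about 10⁷ CFU/ml.

That failure requires a change of setting, however. You will sample mixed broth under the very conditions of the calibration, before any cells enter soft agar.

Book the morning. Use the curve to choose the dilution giving about 20 colonies per 20 µl drop, add the tenfold step on either side, and plate in triplicate. Count after about five days.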